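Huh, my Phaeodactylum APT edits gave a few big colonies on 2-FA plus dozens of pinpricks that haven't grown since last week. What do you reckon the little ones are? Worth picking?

They're most likely unedited cells that managed a few divisions before the 2-FA stopped them. That's common on crowded plates, where neighbours soak up some of the drug. Cells with only one disrupted allele would behave similarly, since resistance normally needs both copies gone. After a week without growth, I'd put your effort into the big ones.

The quickest check is your no-guide or wild-type plate, if you ran one at the same density. Similar pinpricks there mean background. If they appear only on the edited plates, some could be real knockouts that stalled because they still carried APT protein when plated. Look under the microscope too, as bleached, shrunken cells aren't worth chasing.

Restreak all the big colonies on fresh 2-FA now, with wild type alongside, and keep a drug-free backup. Primary colonies can be mixed, so take a single colony from each streak, amplify 500 to 800 bp around the cut and sequence it. Overlapping traces often just mean two different indels, which ICE or TIDE can resolve. A single clean mutant trace can hide a large deletion on the other allele, so check those with a longer PCR.

If you're short of clones, patch about ten of the brownest pinpricks onto both fresh 2-FA and plain agar, and give them two weeks. Growth on 2-FA earns a PCR, growth only on plain agar suggests a sensitive survivor, and anything that grows on neither can go. Keep the original plates sealed and lit meanwhile, since real colonies can take three to four weeks.

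Next time, allow at least two days of recovery and spread the cells over more plates. If your selection is 2-FA alone, include 5 mg/L adenine with the usual 10 µM, since more fresh knockouts form colonies that way, and confirm that wild type still dies on it. For now, two or three independent, confirmed knockouts are enough for most purposes.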